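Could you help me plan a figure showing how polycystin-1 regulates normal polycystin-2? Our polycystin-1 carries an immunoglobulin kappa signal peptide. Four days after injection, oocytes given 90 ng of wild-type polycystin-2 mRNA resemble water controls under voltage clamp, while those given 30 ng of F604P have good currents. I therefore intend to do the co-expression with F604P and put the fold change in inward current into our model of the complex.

Your model could end up with the wrong sign. This polycystin-1 construct lowers inward current through F604P, whereas it roughly doubles wild-type current.

Keep the wild-type channel at 90 ng and move recording to day 7, because silence on days 3–5 is expected. Prepare oocytes with and without polycystin-1, plus water controls of the same age. Only one laboratory's work supports this schedule, so first verify that polycystin-2 alone exceeds background and is suppressed by dominant-negative D643K co-injected 1:1. Then calculate your fold change from the background-subtracted wild-type currents.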